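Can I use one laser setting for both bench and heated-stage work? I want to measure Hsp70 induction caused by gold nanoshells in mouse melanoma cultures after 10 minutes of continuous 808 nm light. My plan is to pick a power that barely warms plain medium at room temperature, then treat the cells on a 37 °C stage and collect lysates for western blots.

Don't assume so. In some mouse melanoma cultures, 808 nm light that warms medium only about 2 °C on the bench, and spares viability there, harms particle-free cells at 37 °C. Your blot could then reflect laser injury as well as nanoshell heating.

On your heated stage, give cells without nanoshells a range of powers for the full 10 minutes. Compare viability at 24 hours with unirradiated wells held alongside them. Collect your lysates at a power below the first drop, and give laser-only cells a lane on every blot.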